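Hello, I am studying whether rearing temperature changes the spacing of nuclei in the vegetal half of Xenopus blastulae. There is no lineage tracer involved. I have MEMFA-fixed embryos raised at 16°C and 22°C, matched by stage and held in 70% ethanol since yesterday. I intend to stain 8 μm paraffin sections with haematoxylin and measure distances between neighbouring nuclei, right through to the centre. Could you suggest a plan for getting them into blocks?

Plan around **an overnight xylene bath of 12–16 hours** for both groups. Precede it with one hour of absolute ethanol and one of absolute isopropanol, and follow it with one hour of paraffin at 65°C. You might expect a brief dip to protect fragile yolk from brittleness, but longer clearing is reported to help these stages section, and your measurements need intact centres. The evidence is only qualitative, so check both cutting and staining on spares. Should their centres fall out, investigate incomplete dehydration, clearing or infiltration before reducing the xylene.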